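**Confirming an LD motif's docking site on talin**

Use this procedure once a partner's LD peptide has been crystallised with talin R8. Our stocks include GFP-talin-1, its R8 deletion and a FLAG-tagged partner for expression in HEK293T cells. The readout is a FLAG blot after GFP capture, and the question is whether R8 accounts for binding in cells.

1. **Map the deletion against autoinhibitory contacts before predicting.** If it adjoins them, talin is mostly closed and other bundles might bind, favour recovery above wild-type. Newly exposed sites can outweigh R8, whether it is deleted or destabilised. Support for this is thin, and a unique site should still show loss.
2. **Change the motif's most buried hydrophobic residues to alanine.** This tests necessity at all sites while leaving talin intact.
3. **Model each domain with the motif in AlphaFold Multimer.** Join R7's segments, since R8 interrupts it. Rank by low interchain predicted aligned error and agreement among five models, provided a known binder and non-binder separate.
4. **Pull down with short fragments, which escape masking.** Include R8, the candidates and a predicted non-binder. Omit the dimerisation helix, which could recruit endogenous talin.
5. **Compare full-length constructs at least three times.** Normalise to captured bait and include GFP alone, because wild-type may barely exceed background.
6. **Interpret the assays together.** Retained or increased binding plus positive candidate fragments indicates additional sites without disproving R8. Confirm that the motif mutation removes any gain.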